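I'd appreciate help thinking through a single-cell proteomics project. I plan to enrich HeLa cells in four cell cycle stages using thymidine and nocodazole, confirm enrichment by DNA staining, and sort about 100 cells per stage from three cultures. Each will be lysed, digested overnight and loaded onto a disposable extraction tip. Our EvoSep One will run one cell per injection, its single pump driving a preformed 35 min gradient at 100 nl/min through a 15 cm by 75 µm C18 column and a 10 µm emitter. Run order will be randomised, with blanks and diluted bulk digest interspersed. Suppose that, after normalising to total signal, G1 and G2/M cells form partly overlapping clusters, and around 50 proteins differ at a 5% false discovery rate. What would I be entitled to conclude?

I start by imagining what one of these cells goes through. Under thymidine it stops replicating DNA but keeps growing, and under nocodazole it sits rounded in prometaphase for hours, with its spindle checkpoint active. Harvesting and sorting add a shorter wait. Most proteins abundant enough to measure in one cell turn over across many hours, so a brief, cold wait should change little, though cyclin B can fall quickly if a warm cell escapes arrest. The long block matters more. It should preserve the main stage programme, but could add some stress or growth-related proteins to my list, and DNA staining would not distinguish them.

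After lysis, the peptides wait on the tip and then pass through the column. Could flow at 100 nl/min wander over some 400 runs? It could, but the gradient is preformed and driven by one pump, so there is no delicate mixing of two tiny flows. To manufacture a stage difference, drift would also have to track stage, which randomisation prevents, and the bulk digests would reveal any substantial deterioration. I would expect a little extra scatter at most.

A G2/M cell also contains up to roughly twice the protein of an early G1 cell. Normalising removes most of that difference, so a protein that simply doubles with the cell will look unchanged. Smaller cells lose more faint signals, so I would favour hits well detected in both groups.

You would be entitled to conclude that single-cell measurements detect real differences in proteome composition between your G1-enriched and G2/M-enriched populations. About 50 proteins differ in relative abundance, with roughly two or three expected to be false discoveries, provided the effects hold across the three cultures. Partial overlap is what I would expect from imperfect synchrony and measurement noise, and it means individual cells cannot all be staged confidently. Claiming that a particular protein also changes in an unperturbed cycle would take confirmation in untreated cells sorted by stage.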